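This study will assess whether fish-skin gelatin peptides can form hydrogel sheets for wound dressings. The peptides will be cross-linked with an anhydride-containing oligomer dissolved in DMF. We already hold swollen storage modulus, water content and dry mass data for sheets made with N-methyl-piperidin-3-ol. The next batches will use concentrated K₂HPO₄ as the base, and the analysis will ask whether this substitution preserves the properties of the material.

The natural first choice would be to keep the existing procedure, vortex all three stocks together and compare moduli. That would confound the base with mixing quality. Concentrated phosphate produces a precipitate on meeting gelatin peptides, and cross-linking before it disappears leaves a patchy, softer network.

We will therefore analyse only sheets prepared as follows. One volume of 0.87 M K₂HPO₄ will be added to four volumes of 37.5% (w/v) peptide and mixed thoroughly for at least 30 s. Mixing will continue until the operator can record a completely clear solution. Five volumes of 7% oligomer will then be added, followed by a 5 s vortex and prompt casting.

Support for this order comes from a single formulation, so we will first verify that the precipitate redissolves with fish peptides. A persistently cloudy premix will not proceed to casting.

A rheometer time sweep will set the curing schedule, allowing for roughly threefold slower gelation. After washing, we will compare swollen storage modulus, water content and salt-corrected dry mass with the organic-base controls.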